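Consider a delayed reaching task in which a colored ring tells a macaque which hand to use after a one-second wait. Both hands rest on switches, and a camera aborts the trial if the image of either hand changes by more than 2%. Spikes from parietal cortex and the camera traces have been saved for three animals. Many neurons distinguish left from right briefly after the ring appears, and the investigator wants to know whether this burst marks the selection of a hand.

First try to predict the instructed hand from the camera traces of accepted trials, one animal at a time. An abort threshold caps the size of a movement, but a twitch below it can still depend on the instruction. Its motor command or sensory feedback can then resemble a selection signal.

Express each hand's luminance and centroid position relative to a reference taken before the ring appears, since a later reference can conceal early twitches. Run cross-validated linear discriminant analysis on these measures across the cue and delay periods, and compare its accuracy with that obtained from shuffled labels. Plot each hand separately against the time course of neural tuning, because only one may move.

Now look for the burst in animals whose motion is uninformative, and rest any planning claim on them. Wherever motion predicts the hand, report the tuning as possibly movement-related. The evidence linking such bursts to twitches is limited and correlational, so let your own comparison guide you. Excluding isometric contraction, which a camera misses, requires electromyography.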